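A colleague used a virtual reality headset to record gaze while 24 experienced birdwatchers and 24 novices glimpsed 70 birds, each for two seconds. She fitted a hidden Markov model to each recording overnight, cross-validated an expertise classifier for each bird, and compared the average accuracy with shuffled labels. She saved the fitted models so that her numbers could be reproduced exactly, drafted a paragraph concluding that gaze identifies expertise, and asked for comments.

The conclusion is provisional, because it rests on a single randomly initialized set of fits. Saving them preserves whatever luck went into them, and every label shuffle inherits that luck. With such brief recordings, another seed could remove the significance, and having seventy birds is no guarantee against it.

She should specify ten seeds or more and regenerate all the models under each, with matching state numbers and ordering. Each set then needs its own cross-validation and roughly 2,000 reassignments of expertise among participants. I would begin with one principal component, keeping all preprocessing within training folds and common to both groups. She should also confirm that shuffled labels score close to 50%, since a substantially higher baseline points to leakage.

The revised paragraph should give mean and median accuracy, empirical chance and p for every seed, and should call the effect fragile if significance is inconsistent. How much headset data will vary is uncertain until she runs this. Whatever happens, fixation counts and durations deserve comparison, as experts may look differently without being reliably classified.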